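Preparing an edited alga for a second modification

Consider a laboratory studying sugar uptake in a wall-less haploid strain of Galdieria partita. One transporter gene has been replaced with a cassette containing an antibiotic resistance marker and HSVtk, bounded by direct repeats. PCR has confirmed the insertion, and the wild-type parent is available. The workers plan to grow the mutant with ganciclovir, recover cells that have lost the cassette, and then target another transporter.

The choice of HSVtk substrate deserves a moment's thought in Cyanidiophyceae, because a drug that suits one genus may fail in another. In Cyanidiococcus expressing CAT–HSVtk, ganciclovir inhibits growth only slightly, and 5-fluoro-2′-deoxyuridine at 10 µg/mL is used in its place. The organism here is Galdieria partita, in which ganciclovir works. The laboratory should proceed as planned.

1. Wash the mutant cells and transfer them to their usual acidic medium without the selective antibiotic. Cells that excise the cassette lose their resistance, so the antibiotic would suppress the very cells being sought.

2. Add ganciclovir at the concentration given in an established G. partita protocol. If the strain or medium is new to the laboratory, include a twofold series around that value.

3. Set up an untreated mutant culture, together with treated and untreated cultures of the parent. These show whether the inoculum is healthy and whether killing depends on HSVtk.

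4. Incubate under normal growth conditions and compare the cultures. A suitable dose kills most of the mutant population and allows the parent to survive.

5. Continue incubating the treated mutant until survivors grow out. Recombination between the repeats is rare, so the culture may appear lifeless for some time.

6. Isolate single clones, since the recovered population may be a mixture.

7. Test each clone by PCR, using the original mutant and the parent as controls. Primers flanking the locus should give the shorter product predicted for excision, and primers specific to the cassette should give none.

8. Return a sample of each candidate to the original antibiotic and confirm that it is sensitive. A mutation in HSVtk can permit survival in ganciclovir while leaving the resistance gene intact.

A clone that passes both the PCR and the sensitivity checks can be stocked and transformed with the same marker to disrupt the second transporter.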